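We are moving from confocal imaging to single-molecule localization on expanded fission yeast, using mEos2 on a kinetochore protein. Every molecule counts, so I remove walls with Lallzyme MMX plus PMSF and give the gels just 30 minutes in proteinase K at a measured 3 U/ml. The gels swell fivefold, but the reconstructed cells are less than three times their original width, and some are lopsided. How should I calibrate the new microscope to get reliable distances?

Correct the preparation first, because no calibration can undo uneven swelling. With so little proteinase K, Lallzyme's own protease activity appears to provide part of the necessary homogenization. Your PMSF probably left the cells too cohesive to follow the gel.

1. Split a fixed culture and digest the walls with and without PMSF. This explanation rests on qualitative evidence from one laboratory, so the control is worthwhile.
2. Use no detergent before or during wall digestion. Permeabilization costs signal and may let Lallzyme reach the tag.
3. Anchor as usual, then polymerize with 0.05% fresh glutathione to shield mEos2 from radicals. Adding more softens the gel.
4. Keep proteinase K at 3 U/ml measured activity for 30 minutes at 37°C, and expand in water. Simply raising the dose would put more fluorophores at risk.
5. Before collecting localizations, check in widefield that both cell width and nuclear diameter have grown about fivefold.

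If the sample without inhibitor passes, drop PMSF permanently and divide your distances by the expansion factor measured from those cells.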